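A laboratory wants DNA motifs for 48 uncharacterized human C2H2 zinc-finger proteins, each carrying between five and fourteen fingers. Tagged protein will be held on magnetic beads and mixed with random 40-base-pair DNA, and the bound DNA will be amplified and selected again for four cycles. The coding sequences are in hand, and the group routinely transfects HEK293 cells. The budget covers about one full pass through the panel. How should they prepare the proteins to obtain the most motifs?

A sequence gains ground in each cycle only if protein on the beads retains it better than other sequences. For a protein capable of specific binding, therefore:

P(motif) = P(expressed) × P(active, given expressed) × P(enrichment detected, given active).

Fluorescence reports a folded tag, and a blot reports chain length. Both address the first term alone, so they can expose failed expression but cannot predict a motif.

Human cells would seem to maximize the second term. Yet the overall chance is roughly one in two with wheat germ extract, one in six with HEK293 lysate and one in ten with E. coli-based translation. For 48 proteins, that means about 24, eight or five motifs. These odds are approximate, since construct and protocol differences are mixed into them, and the cause is unknown. Because working preparations generally agree on the motif, choose the source with the best odds:

1. Clone into an SP6 wheat germ vector with N-terminal eGFP, making full-length and array-only versions of large proteins.
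2. Express by high-yield coupled transcription-translation, allowing 5 µL per selection per cycle, or 20 µL for four cycles.
3. Load anti-GFP antibody onto protein G magnetic beads, using 1 µL of slurry per selection.
4. Block beads and plates with BSA for 15 minutes and wash. Capture protein for one hour at room temperature, then wash out extract and template.
5. Bind the library for one hour in mild, zinc-supplemented buffer with about 140 mM KCl at pH 7, and wash extensively.
6. Follow each amplification with one extra cycle using fresh primers and nucleotides, then mung bean nuclease to suppress single-stranded artifacts.
7. Score motif enrichment, confirming by an independent assay or at least a replicate.

Keep lysate for rescuing failures. To check the odds locally, run matched constructs, including known binders, from both sources in one batch and count reproducible motifs.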